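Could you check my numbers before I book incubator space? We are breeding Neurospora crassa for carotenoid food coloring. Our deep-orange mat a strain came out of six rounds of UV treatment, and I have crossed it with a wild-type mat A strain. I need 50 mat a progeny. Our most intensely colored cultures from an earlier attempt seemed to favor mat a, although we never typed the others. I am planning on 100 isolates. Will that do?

Stopping at 100 could leave you far short, because it counts on half the viable progeny being mat a. Repeated UV treatment can introduce rearrangements and harmful mutations, and spores that die never enter even a random sample. Your colorful cultures cannot settle this, since mat a could be enriched among them yet uncommon overall.

Treat your 100 isolates as a pilot. Take every germling from each plate used, whatever its color or vigor, and type them against fertile testers of both mating types. Calculate the mat a fraction, p, and its binomial interval. Your cross may prove even, but only this count will tell you.

Expect to type 50/p isolates in total. For about 95% assurance, find the smallest n satisfying np − 1.645√(np(1−p)) ≥ 49.5. If p were 0.25, you would need 200 on average and 243 for assurance. Repeat with the lower confidence limit for a cautious booking, then divide by your establishment rate to get the number of germlings. Keep spare ascospores, and check the final fraction against your planning value.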